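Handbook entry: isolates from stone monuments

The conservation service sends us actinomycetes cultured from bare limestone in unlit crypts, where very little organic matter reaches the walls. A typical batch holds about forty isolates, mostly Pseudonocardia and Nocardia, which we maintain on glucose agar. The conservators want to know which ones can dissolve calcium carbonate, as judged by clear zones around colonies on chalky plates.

1. Prepare the primary agar without sugar. Per litre, use 2 g CaCO₃, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O and 10 g agar. Omitting sugar matters most. Although glucose can fuel acid production, it can also hide most dissolvers among cave Streptomyces on minimal medium.
2. Prepare a matching batch with 5 g/l glucose, because some isolates may need sugar.
3. Spot every isolate on both and incubate for four weeks at 28°C. Include uninoculated plates to reveal any clearing unrelated to growth.
4. Record growth and halos separately, since a thriving colony may still be suppressed.
5. Compare the number clearing only without glucose with the number clearing only with it. The evidence for suppression is narrow and may not extend to these genera, so this is your check.
6. Report the fraction positive on each medium and, as a lower bound, on at least one. List the rest as showing no detectable dissolution on these media. Tell the conservators that halos show laboratory capacity and do not establish damage to the walls.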